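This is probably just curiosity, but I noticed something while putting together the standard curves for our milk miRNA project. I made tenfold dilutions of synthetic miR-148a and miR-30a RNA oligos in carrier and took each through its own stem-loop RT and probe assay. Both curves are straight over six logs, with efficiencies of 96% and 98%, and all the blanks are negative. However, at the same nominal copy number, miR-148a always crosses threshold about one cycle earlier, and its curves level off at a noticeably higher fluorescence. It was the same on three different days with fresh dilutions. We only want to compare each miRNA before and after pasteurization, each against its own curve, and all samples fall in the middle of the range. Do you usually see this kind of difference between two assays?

Yes, that's normal, and nothing here needs fixing. Stem-loop primers reverse transcribe different miRNAs with different yields, and probes differ in brightness, so a one-cycle offset is unremarkable. Small errors in the stated oligo concentrations can also contribute. The plateau mostly reflects probe concentration, labeling and quenching, and says little about starting copy number.

Your efficiencies, linearity and blanks are all good, and because each miRNA is read against its own curve, the offset cancels out of your before and after comparison.

Go ahead with the samples, keeping each assay's threshold consistent and each raw and pasteurized pair on the same plate. If you aren't already doing so, add a spike-in such as cel-miR-39 after the lysis reagent, since heating milk can change extraction recovery.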